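**Interpreting weak hairpins**

It is tempting to read a soft gel as a weak protein network. However, calcium can thicken a legume protein suspension until it holds air, and heat-setting enlarges the bubbles. The gel then gives way more easily under compression, probably because of those cavities.

Similarly, a high dopamine transporter score need not mean healthy binding. Fitting a small head to a standard template leaves its striatum oversized, so a fixed count of the brightest voxels captures only the intense centre. In both cases, the specimen's structure leaks into a number meant to report something else.

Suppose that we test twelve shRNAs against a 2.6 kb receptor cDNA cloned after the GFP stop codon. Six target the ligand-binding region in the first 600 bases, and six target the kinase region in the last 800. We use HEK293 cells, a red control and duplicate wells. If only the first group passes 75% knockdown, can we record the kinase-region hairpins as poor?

These groups differ in placement as well as sequence. When a second difference contributes to a score, it gets reported as the first. Apparent knockdown here corresponds to hardness or binding, and distance from GFP to the cavities or head size.

Inserts of 1.5–3 kb can understate knockdown, with sites far from the junction tending to look weakest. The proposed entry could therefore condemn useful hairpins. The brain scans can be corrected by formula, but this trend is too scattered and its cause is unsettled, so measure again.

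1. Clone the targeted regions as separate fragments of about 400–650 bp, each directly after the GFP stop codon.
2. Test all twelve hairpins on their matching fragments, with the red control, at 48 hours.
3. Give each fragment its own empty-vector and non-targeting wells.
4. Confirm finalists on the native transcript, and record no failure from the long reporter alone.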